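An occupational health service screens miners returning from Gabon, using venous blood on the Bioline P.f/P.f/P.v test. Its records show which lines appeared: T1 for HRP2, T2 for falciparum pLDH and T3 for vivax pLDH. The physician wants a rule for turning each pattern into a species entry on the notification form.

Malaria species carry similar pLDH proteins, which probably explains why malariae and ovale seem usually to trigger T2 alone. Falciparum normally triggers T1 too, leaving only a fraction d with T2 alone.

Given F falciparum, M malariae and O ovale detectable single-species infections, T2-only results therefore number roughly dF + 0.86M + 0.8O. Falciparum's share is dF / (dF + 0.86M + 0.8O), often a minority when d is small.

Hence, notify this pattern as "malaria positive, species unresolved", never as presumptive falciparum. The coefficients are tentative and laboratories' findings conflict, so check them against your own PCR results.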